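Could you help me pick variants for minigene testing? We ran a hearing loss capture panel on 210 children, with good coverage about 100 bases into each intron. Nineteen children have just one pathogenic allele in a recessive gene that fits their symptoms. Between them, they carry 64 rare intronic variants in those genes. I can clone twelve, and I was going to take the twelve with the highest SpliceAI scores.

That ranking could bury a second allele that breaks a branchpoint, because such alleles may score as low as zero. Divide your constructs among three lists.

For the first, run all 64 variants through BPHunter, using experimental and predicted sites. Retain substitutions and deletions that touch a branchpoint or the two preceding bases and score at least 3 out of 10. Lead with whole-motif deletions and hits at the branchpoint or two bases before it, especially where the intron has no other branchpoint.

For the second, collect variants that create an acceptor dinucleotide between the branchpoint and the normal acceptor, even a weak one.

The third is your SpliceAI ranking, which covers other splice defects.

Let phase with the known allele and clinical fit decide each list's share, and do not reorder the combined set by SpliceAI. Check first that published examples of the first two classes come through. Clone the whole affected intron where possible, so you can see retention as well as skipping. Expect plenty of normal results, and review insertions separately, since the overlap approach handles them poorly.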